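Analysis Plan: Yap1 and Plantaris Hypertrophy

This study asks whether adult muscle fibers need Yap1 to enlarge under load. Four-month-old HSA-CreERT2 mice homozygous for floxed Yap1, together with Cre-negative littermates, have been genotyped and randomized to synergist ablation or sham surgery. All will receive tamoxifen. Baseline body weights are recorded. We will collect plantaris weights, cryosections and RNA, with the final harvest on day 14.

Attributing an effect to existing fibers depends chiefly on ending tamoxifen before satellite cells activate. Their progeny turn on the skeletal actin promoter as they differentiate, so maintenance doses could delete Yap1 there, probably before fusion. Impaired fusion can remove over half of fiber growth, lower protein synthesis and increase fibrosis, all of which would resemble a fiber defect.

1. We will inject tamoxifen daily on days −18 to −14, with surgery on day 0.
2. We will allow two weeks for clearance. This interval is precautionary and will be extended if YAP protein lingers.
3. Animals in the primary comparison will receive no tamoxifen between surgery and harvest.
4. Deletion will be established in unoperated muscle, since progenitors, added nuclei and infiltrating cells can all supply Yap1 after overload.
5. Re-expression inside fibers will be quantified by in situ hybridization. Most fibers should gain a progenitor within two weeks, which single-section BrdU counts understate. We will estimate the unrecombined share of myonuclei as 1 − e × N0/N1, where e is initial recombination efficiency and N0 and N1 are nuclei per fiber in sham and overloaded muscle. A null result with substantial re-expression will be reported as inconclusive.
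6. Evidence for progenitor deletion is indirect and varies among laboratories, so we will assay recombination in sorted myogenic cells, including differentiating ones, on day 5. Tamoxifen-dependent recombination will trigger a longer washout.
7. The primary outcome will be fiber cross-sectional area, because weight can rise without hypertrophy. New fibers will be identified by embryonic myosin on day 7, as it largely fades by day 14.

If added nuclei could be concealing a phenotype, we will run a separate, continuously dosed cohort, interpreted as deletion in fibers plus differentiating progenitors. A Pax7-CreERT2 cohort would help distinguish those contributions.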